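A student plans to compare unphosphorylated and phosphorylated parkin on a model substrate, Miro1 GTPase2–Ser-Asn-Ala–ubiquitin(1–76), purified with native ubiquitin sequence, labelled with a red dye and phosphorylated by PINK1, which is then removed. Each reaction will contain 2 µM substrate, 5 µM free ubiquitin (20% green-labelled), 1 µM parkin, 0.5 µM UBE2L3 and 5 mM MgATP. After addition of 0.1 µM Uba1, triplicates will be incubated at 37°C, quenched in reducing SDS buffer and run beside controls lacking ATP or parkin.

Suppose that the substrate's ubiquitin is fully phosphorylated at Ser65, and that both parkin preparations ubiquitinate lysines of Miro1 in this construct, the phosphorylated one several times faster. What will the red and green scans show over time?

Let's draw the substrate first: red Miro1, a short linker, then phospho-ubiquitin, roughly 30 kDa altogether. That phospho-ubiquitin recruits and partly activates parkin, so even the unphosphorylated enzyme can work. Each ubiquitin transferred to Miro1 adds about 8.5 kDa.

Now we look at the far end, where Gly75-Gly76 is free. Uba1 could activate the whole fusion and load it onto UBE2L3, letting parkin attach red protein to itself or another fusion. At 2 µM out of 7 µM, the fusion is nearly 30% of the potential donor pool, and phosphorylation doesn't prevent that loading. However, to dominate the gel it must also pass efficiently through parkin, and Ser65-phosphorylated ubiquitin is a poor donor for parkin. With complete phosphorylation and excess ordinary ubiquitin, we expect a minor route, most visible late. Reducing buffer removes the thioester intermediates, and true fusion dimers would jump by about 30 kDa. Omitting free ubiquitin would reveal this route, while deleting Gly-Gly would close it.

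We also shouldn't count all green signal as substrate, because parkin ubiquitinates itself. Those products lack red, so we can separate them.

So we expect the starting red band to fade into a ladder of roughly 8.5 kDa steps, several times faster with phosphorylated parkin, with the clearest difference at early times. Free green ubiquitin will decline as green appears at those rungs, alongside some green-only parkin conjugates and possibly free chains. Controls lacking ATP or parkin should remain essentially unshifted. We would compare initial rates in the red channel.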